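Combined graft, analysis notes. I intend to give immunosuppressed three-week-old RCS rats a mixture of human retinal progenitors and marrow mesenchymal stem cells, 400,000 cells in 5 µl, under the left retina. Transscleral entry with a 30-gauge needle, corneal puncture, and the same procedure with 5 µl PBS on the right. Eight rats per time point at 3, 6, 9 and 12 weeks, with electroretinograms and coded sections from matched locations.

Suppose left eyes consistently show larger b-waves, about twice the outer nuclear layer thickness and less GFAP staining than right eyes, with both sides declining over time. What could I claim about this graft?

Let's list what the left eye receives besides cells: a scleral wound, a corneal puncture, 5 µl of fluid, a temporary detachment and systemic immunosuppression. Several of these are active in an RCS rat. Injury releases survival factors, and a bleb can wash away some of the outer segment debris that the defective pigment epithelium fails to clear. Detachment can also kill photoreceptors and raise GFAP.

But the right eye gets all of those too. To explain our result, the procedure would have to act very differently on the two sides, enough to double outer nuclear layer thickness consistently across animals and time points. Ordinary surgical variation is unlikely to do that, and matched section locations guard against comparing a bleb with untouched retina. Any protection from PBS is already in our baseline. A cell suspension may hold the retina detached somewhat longer, but that would tend to worsen function and gliosis on the left.

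Could we be counting grafted cells as preserved photoreceptors? They can form a subretinal layer, so we should measure the host outer nuclear layer specifically, using a human nuclear marker if the boundary is unclear. However, a passive cell deposit would not explain larger b-waves and lower GFAP as well. Those agreeing readouts point to a healthier host retina.

So we can claim that the combined graft preserves photoreceptors and retinal electrical responses, with less reactive gliosis, relative to vehicle injection in immunosuppressed RCS rats over the 12 weeks studied. Since both sides decline, we should describe this as delaying degeneration, with the twofold thickness applying to the regions sampled. The design does not tell us whether the mixture beats either cell type alone, or whether it acts through trophic support, debris clearance or cell replacement, but the protective effect stands.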